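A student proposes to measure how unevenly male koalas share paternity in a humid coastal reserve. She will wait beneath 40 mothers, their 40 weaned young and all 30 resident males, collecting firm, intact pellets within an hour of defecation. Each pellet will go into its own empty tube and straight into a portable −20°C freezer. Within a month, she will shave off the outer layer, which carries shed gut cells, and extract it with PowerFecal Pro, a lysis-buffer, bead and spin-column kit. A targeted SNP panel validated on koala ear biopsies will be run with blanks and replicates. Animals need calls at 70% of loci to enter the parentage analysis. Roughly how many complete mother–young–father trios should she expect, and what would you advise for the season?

A trio needs three successful genotypes, so the yield goes roughly as the cube of the pass rate. If residents sired 80% of the young, there are 32 trios available. A 90% pass rate leaves about 23, a 50% rate leaves four, and a 30% rate leaves one.

Which rate is plausible? Humidity can do little in an hour, and a month in the freezer should do little more, so I would dismiss weathering. The population is also small enough for a good SNP panel to distinguish fathers. But that panel was validated on tissue containing abundant, clean koala DNA.

Pellet shavings are mostly plant material and microbes, and bead beating efficiently releases microbial DNA. If koala DNA is 0.1% to 1% of a 10 ng input, a reaction receives only about 3 to 30 copies of each locus, before allowing for damage. At the lower end, loci fail and heterozygotes lose alleles, which can exclude true fathers.

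I also know, as a matter of koala biology, that their eucalypt diet is rich in tannins and other phenolics. Shaving puts these into the same lysate as the few gut cells, where they may bind DNA or carry through to inhibit amplification. The kit removes inhibitors, but cannot restore lost template. Prompt freezing solves neither problem, and replicates from a poor extract will tend to fail together.

My estimate is therefore that half the animals or fewer will pass, giving about zero to five trios. I am only moderately confident, since fresh koala pellets can yield usable genotypes. Such a yield could not measure skew among 30 males, especially as each failed male erases all his offspring from the tally.

I would hold off on the full collection and first run pellets from about fifteen animals through the exact workflow, comparing shavings with a surface wash. Unless one method passes roughly 90% of animals with concordant replicates, she should spend the season obtaining ear biopsies.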